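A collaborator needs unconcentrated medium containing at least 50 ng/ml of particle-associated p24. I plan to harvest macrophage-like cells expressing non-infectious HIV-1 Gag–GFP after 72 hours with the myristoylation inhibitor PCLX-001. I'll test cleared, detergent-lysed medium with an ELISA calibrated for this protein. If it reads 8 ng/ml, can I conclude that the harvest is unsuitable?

You would be judging one portion from an inclusive total, and such totals run high whenever something else contributes. Fluid drunk minus urine passed, for example, gives only a ceiling on rehydration, because it includes water lost in stool.

The extra contribution may well be present in your flasks. Blocking myristoylation can lift supernatant p24 about threefold while particles become undetectable, probably through escape of soluble Gag. A high reading would therefore need a separate measurement of pelleted Gag.

But you are asking whether a low reading misses a fixed minimum. Particle-associated p24 cannot exceed total p24, so you would have at most 8 ng/ml, and any soluble share only widens the shortfall. Use the ELISA alone, and on that result tell your collaborator that the harvest misses the requirement by at least sixfold.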